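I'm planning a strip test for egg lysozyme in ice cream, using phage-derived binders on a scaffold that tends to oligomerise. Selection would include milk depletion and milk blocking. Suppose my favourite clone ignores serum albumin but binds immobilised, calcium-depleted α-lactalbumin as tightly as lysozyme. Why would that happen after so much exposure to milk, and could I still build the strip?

Depletion removes only some binders, and only those recognising the forms on offer. α-Lactalbumin is lysozyme's homologue, and clones like yours can bind both equally while passing an albumin control. Why they survive is unresolved. Milk might mask the homologue, or oligomers might favour densely immobilised, partly unfolded protein.

Compare every lead against lysozyme and α-lactalbumin as it occurs in your ice cream, matching calcium state and heat treatment. Check whether the soluble homologue competes with lysozyme binding too. Build the strip only with a clone that discriminates at your samples' concentrations.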